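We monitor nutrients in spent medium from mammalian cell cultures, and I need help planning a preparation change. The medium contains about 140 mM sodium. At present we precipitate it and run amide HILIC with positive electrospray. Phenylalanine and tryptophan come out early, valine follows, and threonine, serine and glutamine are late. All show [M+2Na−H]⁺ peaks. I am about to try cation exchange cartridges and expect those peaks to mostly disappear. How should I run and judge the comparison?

Sodium does two things in HILIC electrospray: it forms adducts, and it suppresses ionization across a broad band. Roughly, adduct area ∝ recovery × ionization efficiency × adduct fraction. Even removing over 90% of it can leave enough to form adducts while restoring so much efficiency that their peaks grow. Waiting for them to disappear could make you reject a working cleanup.

Start by finding the band at m/z 226.95. If threonine, serine and glutamine follow it, predict larger adducts for them. Predict smaller ones for phenylalanine and tryptophan, and allow for little change in valine. These expectations rest on limited plasma evidence and an unproven mechanism, so your medium needs its own check.

Use the plasma recipe as a starting point. Mix 100 µL of sample with 300 µL of cold acetonitrile, and put the supernatant through a conditioned 30 mg mixed-mode strong cation exchanger, saving what runs through. Follow with 500 µL of methanol and then 500 µL of 1:1 methanol and water, both containing 0.0125% ammonium hydroxide. Strong ammonium buffer would wash sodium back into your sample. Dry the three combined fractions and take them up in 100 µL of 90% acetonitrile.

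Against matched extracts that were only precipitated, compare the sodium cluster, then the absolute protonated areas and adduct areas separately. Next, infuse labelled analytes after the column during injections of each extract and a solvent blank. Plot 100 × (extract signal / blank signal) − 100 against time for each ion. Values below zero mean suppression, and the difference between extracts at each peak tells you which effect wins.

Because adduct responses can saturate, test eight spiked levels and require five or more within ±15% of nominal. Check an extraction blank for plasticizers, and measure losses of choline, thiamine and arginine. If your sodium band is narrow, compounds outside it may do better without cartridges.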